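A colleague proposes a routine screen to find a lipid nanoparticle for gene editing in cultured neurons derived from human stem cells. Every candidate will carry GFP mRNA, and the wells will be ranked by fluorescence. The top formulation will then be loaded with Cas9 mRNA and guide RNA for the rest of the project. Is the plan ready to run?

It needs one change, because this screen could throw away the best editor. In such neurons, a formulation can be several times brighter than a rival yet edit less than half as well. The reason and the frequency are unknown. Use GFP to verify delivery and spot toxicity, then test dim and bright candidates alike with Cas9 mRNA and the same modified guide at equal total RNA. Sequence them all at two weeks and note survival. Adopt whichever edits most while leaving the cultures acceptably healthy.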